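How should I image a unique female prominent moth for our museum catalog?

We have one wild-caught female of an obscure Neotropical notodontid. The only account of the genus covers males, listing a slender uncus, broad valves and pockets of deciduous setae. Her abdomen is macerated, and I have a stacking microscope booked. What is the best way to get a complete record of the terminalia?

Photograph them still retracted, submerged, from above and below, before you brush or flush anything. Those males shed setae, and she may be carrying some. In Mimallonidae, simply extending the segments can nearly empty pouches of apparently male-derived setae, which then pass for dirt.

Next, extend slowly, put anything released into separate left and right vials, and retake both views before cleaning. Compare the contents with her own setae and a male's, if you can borrow one. This precaution rests on a single mimallonid female, so check your two image sets to see whether yours lost anything.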